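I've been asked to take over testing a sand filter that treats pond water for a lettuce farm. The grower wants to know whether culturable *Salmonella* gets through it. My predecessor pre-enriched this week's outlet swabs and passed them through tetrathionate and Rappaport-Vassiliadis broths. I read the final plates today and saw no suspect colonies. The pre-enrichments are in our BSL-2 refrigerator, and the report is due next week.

Writing "not detected" today could clear a filter that passes *Salmonella*. Both broths can miss cells still culturable in the pre-enrichment, possibly because of stress from the water.

I'll streak each saved pre-enrichment straight onto XLT-4, incubate at 37°C, read at 24 and 48 hours, and confirm purified suspects by PCR. Any confirmed isolate makes that swab positive, while a negative needs all three routes to agree.

Storage may cost cells, so next time I'll streak when inoculating the broths. The benefit for filtered water is unproven, and logging results by route will show it.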